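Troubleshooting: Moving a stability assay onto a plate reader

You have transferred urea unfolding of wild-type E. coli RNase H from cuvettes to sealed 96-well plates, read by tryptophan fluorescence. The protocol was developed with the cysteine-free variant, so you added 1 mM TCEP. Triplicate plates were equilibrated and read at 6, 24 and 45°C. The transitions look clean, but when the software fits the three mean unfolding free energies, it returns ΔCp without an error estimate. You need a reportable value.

One of your three temperatures is below 15°C, where the apparent ΔG of wild-type RNase H levels off instead of continuing to fall. This depends on one cysteine and persists despite TCEP and overnight equilibration, so the variant could not have warned you.

The high cold point flattens the curve and can lower ΔCp by something like a quarter. Three means fit three parameters exactly, which both hides the bias and explains the missing error estimate. More plates at the same temperatures will not expose it.

1. Collect wild-type data at five or more temperatures, such as duplicates at 15, 24, 35, 45 and 50°C, provided native baselines and solubility hold. Treat 6°C as a test point.

2. Give cold plates at least a night to equilibrate. If warm wells aggregate, shorten incubation and confirm that midpoints at two incubation times agree within about 0.1 M.

3. Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] to the data from 15°C upward. Use kelvin. Ts is the temperature of maximum stability, and ΔHs is the unfolding enthalpy there.

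4. Extrapolate to 6°C. If those plates deviate systematically beyond replicate and prediction uncertainty, exclude them and say so. With a plateau, ΔCp should rise and then settle as the lower cutoff moves up.

5. Include a thermal melting temperature as ΔG = 0 only if unfolding reverses, for example with at least 80% of the CD signal returning on cooling. The wild type fails this check at pH 5.5.

6. Resample replicates within each temperature and refit to obtain the uncertainty. This bootstrap cannot detect model bias, so also inspect residuals and report sensitivity to the cutoff.

The plateau's mechanism is unknown, and it does not demonstrate extra stability. For other proteins, test the cold points afresh and retain those that follow the curve.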